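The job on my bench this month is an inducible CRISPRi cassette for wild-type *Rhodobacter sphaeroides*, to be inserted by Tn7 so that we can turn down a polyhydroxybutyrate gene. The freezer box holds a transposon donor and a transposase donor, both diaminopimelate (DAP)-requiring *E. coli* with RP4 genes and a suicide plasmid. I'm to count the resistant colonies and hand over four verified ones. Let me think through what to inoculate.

Wild-type *R. sphaeroides* with only two donors is what catches my eye. That combination can give empty plates, RP4 genes notwithstanding. A conjugal helper brings back integrants, by a mechanism still unexplained, so I'm inoculating a DAP-requiring pEVS104 strain too.

I'll borrow my starting conditions from *Novosphingobium aromaticivorans*. All four cultures go to OD600 3, and I mix 1 mL recipient, 200 µL transposase donor and 400 µL each of transposon donor and helper. I spin at 4,000 × g and spot on drug-free agar with 300 µM DAP for 4 hours at 30°C. Then I resuspend in 1 mL, select without DAP and verify by junction PCR.

If I can't collect four clones, I'll mate the transposon into a recipient already making TnsABCD from pTNS++, grown with 25 µg/mL spectinomycin. That recovers far more than triparental mating, but I'd have to cure it through antibiotic-free growth and patching, with only about a third losing the plasmid. One more overnight culture is cheaper, so the helper goes in first.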